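A night in 0.5% formalin can improve antibody staining of certain bacteria with loose sugar capsules. The fixative might be expected to spoil the antibody's binding sites, but enough remain, and it probably fastens down capsule that would otherwise wash away.

Similarly, insect brain slices digested with protease for expansion microscopy can brighten when stained again, possibly because fragments that antibodies recognise stay in the gel. In each case, a detectable feature outlasts chemistry that looks fatal to it.

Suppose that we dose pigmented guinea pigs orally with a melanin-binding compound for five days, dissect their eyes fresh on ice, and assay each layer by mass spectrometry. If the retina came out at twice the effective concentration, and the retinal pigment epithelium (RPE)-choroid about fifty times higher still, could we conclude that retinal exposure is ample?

That figure would rest on a preparation chosen for gentleness. Where harsher handling is presumed to destroy the signal, people tolerate errors that they could avoid. Here the drug corresponds to the antibody sites, and the tolerated error is adhering pigment. Just 1% RPE-choroid by mass would supply half the retinal reading, so the margin could be imaginary.

In pigmented rats, brief fixation frees the retina more cleanly while keeping drug near fresh values. The evidence is limited, the retention is unexplained, and albino cornea and posterior tissue can read only half to two-thirds of fresh values. Guinea pigs therefore need a pilot:

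1. Sample the ocular fluids before enucleation.
2. Fix one eye in 10% neutral buffered formalin at room temperature, starting from the rat's 90 minutes. Dissect its partner fresh.
3. Compare drug in pooled retina, RPE-choroid and sclera. This tests overall loss, but not movement between layers.
4. If recovery holds, separate further fixed eyes, confirm clean layers histologically, and measure the retina again.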